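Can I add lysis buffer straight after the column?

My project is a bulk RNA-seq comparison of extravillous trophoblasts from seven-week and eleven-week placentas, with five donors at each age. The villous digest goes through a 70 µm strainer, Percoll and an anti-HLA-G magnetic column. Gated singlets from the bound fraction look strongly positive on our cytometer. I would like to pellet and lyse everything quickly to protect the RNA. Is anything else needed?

Yes, you need to look at the eluate and take out the large multinucleated bodies. They are pieces of syncytiotrophoblast, which are weakly HLA-G-positive and can follow extravillous trophoblasts (EVTs) through all three of your steps. Your singlet gate may hide them, but they will still be in the pellet.

A few are enough to matter. Their share of the RNA is pr/(pr + 1 − p), where p is their fraction of all objects and r is their RNA content relative to an EVT. With 5–15 nuclei each, r = 10 is a reasonable guess, and 3% of objects would then supply about a quarter of your RNA. Unequal carryover could pass for an age effect.

Collect the bound fraction in about 1 mL of cold buffer, on ice. Add Hoechst to a sample, then classify and measure several hundred objects, using bright field to see whether neighbouring nuclei share a cytoplasm. The EVTs are the smaller objects with one nucleus.

Next, make a thin layer of the suspension in a dish and withdraw the large bodies with a micropipette, saving some for comparison. If they are too numerous, try a mesh between your two measured sizes, around 20 µm, and check whether it retains large EVTs. A 40 µm mesh lets small fragments through.

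Count again, aiming for none in 600 objects, which means below about 0.5% at 95% confidence. Set aside cells for HLA-G and hCGβ staining. Pellet the rest (300 × g, 5 minutes, 4°C), wash with 1 mL of cold PBS, pellet again, remove the liquid and lyse at once.

In the libraries, look for abundant HLA-G and MMP2, much less CGB than in the saved fragments, and little VIM, CD68 or HBB from other cell types.

Published support is thin, and the mesh and volumes need testing in your hands, so keep before-and-after counts for each donor.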